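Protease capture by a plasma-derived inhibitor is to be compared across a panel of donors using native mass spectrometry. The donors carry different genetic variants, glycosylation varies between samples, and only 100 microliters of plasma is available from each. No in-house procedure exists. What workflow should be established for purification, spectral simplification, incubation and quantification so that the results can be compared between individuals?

I would use affinity purification, paired untreated and desialylated aliquots, and a fixed protease titration, measuring the fraction of each proteoform captured. Assuming the inhibitor is an abundant serpin, develop this on pooled plasma first.

- Purify 50 microliters and reserve the rest. This contains roughly 65 micrograms of alpha-1-antitrypsin or 15 of antichymotrypsin. Choose affinity resin with neutral elution, since acid promotes polymerization, and check recovery across variants. Anion exchange followed by size exclusion is the fallback.
- Treat half with sialidase, confirm complete digestion, then exchange both halves into 150 mM ammonium acetate. This retains branching and fucosylation information, but can erase their effects on capture. Core fucose favors elastase capture by M1V antitrypsin only while it is sialylated, possibly by positioning the glycan's tips. A pool can hide this, so compare glycoform complex/free ratios in both halves for each variant, wherever peaks resolve. Where they disagree, use the untreated values.
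- Record each inhibitor alone and assign variants using genotypes or peptide mapping, since small mass shifts can overlap.
- Incubate 2 micromolar inhibitor with 0, 0.25, 0.5, 0.75 and 1 equivalent of active-site-titrated protease for a fixed time, initially 10 minutes at 25 °C. Avoid excess protease, which degrades complexes. Recombinant nonglycosylated protease, if available, simplifies spectra.
- Quantify intact, cleaved and complexed inhibitor. Complexes ionize differently, so also measure depletion of intact inhibitor against an inert internal standard.

Run triplicates in randomized order with identical settings and the pool in every batch, and confirm selected samples by SDS-PAGE. Compare matching, identically treated glycoforms between donors to isolate genetic effects. Heterozygotes are especially informative because both variants compete in one tube. Endpoints measure capture efficiency, so comparing rates requires a kinetic assay.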